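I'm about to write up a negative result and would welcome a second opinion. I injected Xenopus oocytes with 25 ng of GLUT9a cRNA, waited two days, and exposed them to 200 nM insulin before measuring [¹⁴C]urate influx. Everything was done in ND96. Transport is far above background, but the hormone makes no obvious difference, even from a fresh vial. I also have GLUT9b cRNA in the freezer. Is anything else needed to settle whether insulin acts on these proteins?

Yes, you need a run without potassium. The small amount in ND96 restrains the oocyte's built-in insulin response, so a transporter capable of doubling or tripling its influx can look inert every time.

1. Prepare 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4.
2. Express both isoforms as before, then wash half the cells into this solution and leave half in ND96. Each half needs its own no-insulin and water-injected groups.
3. Give 50 nM to 1 μM insulin for 30 minutes, then measure influx for 60 minutes at 25°C in the same buffer. Shorten this if accumulation stops being linear.
4. Subtract background and tabulate stimulated divided by basal, alongside stimulated minus basal. Without potassium, GLUT9b can start much higher, so GLUT9a may lead in fold terms while gaining about the same amount.
5. If influx still stays flat, check that phospho-Akt rose before calling it negative.

State the buffer beside each result. A positive finding in this artificial solution shows that regulation is possible, but leaves its size in the body open.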